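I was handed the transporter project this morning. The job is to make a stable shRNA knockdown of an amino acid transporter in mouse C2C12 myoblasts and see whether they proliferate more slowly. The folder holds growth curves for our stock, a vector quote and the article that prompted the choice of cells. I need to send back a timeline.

Everything on that timeline assumes these myoblasts express the transporter, and nothing in the folder tells me how much they make. If it is nearly absent, I could spend weeks studying a hairpin's side effects. My usual fold-change plot wouldn't alert me, since the control becomes one however weak its signal is.

I'll begin with untreated C2C12 controls from several unrelated RNA-seq studies, keeping myoblasts separate from differentiated myotubes. In each sample I'll divide the transporter's value by the protein-coding sum, multiply by a million, and do likewise for the modest housekeeping gene Tbp. With mixed units, I can compare only orders of magnitude. If Tbp is well detected and the transporter stays under about one part per million, I'll propose different cells despite the article.

That cutoff is only a guide, and convincing expression in our stock would overrule it. I'll inspect raw Ct values from intron-spanning qPCR, including positive, no-template and no-reverse-transcriptase controls, then blot with a validated antibody. The timeline will say that ordering vectors depends on clear expression.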